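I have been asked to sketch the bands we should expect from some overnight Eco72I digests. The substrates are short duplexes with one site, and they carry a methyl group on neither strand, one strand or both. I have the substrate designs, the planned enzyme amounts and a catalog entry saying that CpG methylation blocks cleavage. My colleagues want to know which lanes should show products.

I should predict both intact and product bands for the singly methylated duplexes, whichever strand is modified. With 1.8 units per pmol over 16 hours at 37 °C, roughly half should be cut, compared with all of the unmethylated DNA and almost none of the doubly methylated DNA. I cannot infer strong protection from the catalog, a methyl group next to the scissile bond or a small enzyme excess. Since one half is a loose estimate, I will digest all four defined methylation states under our conditions and measure it.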